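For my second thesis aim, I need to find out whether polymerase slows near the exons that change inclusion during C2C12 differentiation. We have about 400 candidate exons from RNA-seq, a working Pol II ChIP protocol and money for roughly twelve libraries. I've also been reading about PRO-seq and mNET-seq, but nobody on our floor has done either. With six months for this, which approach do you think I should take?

I'd use your Pol II ChIP, since establishing either nascent method alone could consume most of the six months.

1. Collect myoblasts and myotubes in triplicate, giving six total Pol II IPs and six matched inputs, since uneven chromatin recovery can mimic pausing.
2. Shear to about 200 bp and sequence around 50 million pairs per IP and input, because gene body signal is thin.
3. Plot IP and input separately to spot input bumps or dips. Normalize each exon's IP/input ratio to its own gene body, excluding exons near promoters. Compare exons gaining inclusion, exons losing it and matched unchanged exons as groups, as individual ones will be noisy.

A local pileup beyond input is consistent with slowing, but can be nonspecific, so look for a matching sense-strand peak in public C2C12 nascent transcription data. All three methods measure occupancy rather than speed. I'd choose PRO-seq if an experienced lab or core can run it, since it detects brief pauses that ChIP misses. mNET-seq is preferable if CTD phosphorylation is central.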